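Purifying the immune sensor RIG-I from infected cells is meant to recover the viral RNA it has caught. A mutant that cannot release host RNA brings down more RNA overall, yet this barely stimulates reporter cells, probably because host RNA has taken the viral RNA's place. Where a binding partner is limited, an apparent addition may be a replacement.

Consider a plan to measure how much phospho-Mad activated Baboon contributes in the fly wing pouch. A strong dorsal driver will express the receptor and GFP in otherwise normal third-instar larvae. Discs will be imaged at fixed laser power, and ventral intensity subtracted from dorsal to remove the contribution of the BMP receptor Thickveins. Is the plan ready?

The subtraction assumes that the original user of a partner keeps its share when a rival arrives. But as host RNA seems to monopolise RIG-I, abundant Baboon probably monopolises Punt, the type II receptor that Thickveins also requires. Since Baboon's preferred substrate, dSmad2, blocks its action on Mad in this tissue, expect a negative difference that says little about direct output.

An activated receptor can suppress a parallel pathway, so assess loss and gain separately. Look for loss where the gradient normally peaks, with Thickveins knockdown as a reference, and for gain where it is faint. Then test titration by co-expressing Punt, alongside a Punt-only control. Restored or excessive signal with the pair supports sequestration, although extra Punt might also enhance Baboon's own activity.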